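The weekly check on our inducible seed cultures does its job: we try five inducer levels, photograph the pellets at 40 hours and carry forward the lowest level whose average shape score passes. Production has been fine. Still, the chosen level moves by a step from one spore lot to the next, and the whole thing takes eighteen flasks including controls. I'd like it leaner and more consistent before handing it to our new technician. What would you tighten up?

I'd fix one working inducer level and stop choosing it afresh each week. Taking the lowest passing level puts you right at the cutoff, where ordinary scatter or a small lot difference will move the answer by a step. With production fine, nothing suggests a problem with the cultures.

Plot your existing scores against inducer level for each lot, and choose the lowest level that passed comfortably in all of them. That will probably be the higher of your usual choices, which you already know works in production.

The weekly check can then be six flasks: three at that level, two uninduced and one of your usual reference. Test each new spore lot once, before the old one runs out, with duplicates at the working level and one step either side, plus those controls, making nine. Keep the working level whenever it passes. If a couple of months of weekly checks are uneventful, test only new lots and photograph the routine seed cultures. Setting a level per lot is better only if the inducer is expensive or a slight excess hurts production.

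Give the technician one page fixing spore count, flask type, fill volume, zoom and the 40 hour timing, with passing and failing photographs. Include a failure rule: repeat once with fresh inducer, then return to the full five levels.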